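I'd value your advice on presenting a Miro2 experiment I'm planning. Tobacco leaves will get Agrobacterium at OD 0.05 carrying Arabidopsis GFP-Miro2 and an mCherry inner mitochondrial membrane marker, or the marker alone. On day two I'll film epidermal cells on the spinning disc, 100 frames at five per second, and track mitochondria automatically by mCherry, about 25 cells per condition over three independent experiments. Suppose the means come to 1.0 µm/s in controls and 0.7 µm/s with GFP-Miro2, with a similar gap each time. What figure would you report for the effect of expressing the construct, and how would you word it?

Your control gets only the marker, so the GFP-Miro2 cells make an extra membrane protein, and I wonder whether that burden could slow transport generally. Would it change your figure, though? It would matter for a claim that Miro2 acts specifically on mitochondria, but you're reporting the effect of expressing the construct, which includes any indirect slowing. Besides, OD 0.05 and two days are mild conditions, and both groups are infiltrated and tracked through the same mCherry marker.

So I'd report a 30% reduction, or 0.3 µm/s, and word it like this: "Transient expression of Arabidopsis GFP-Miro2 in tobacco leaf epidermal cells reduced mean mitochondrial speed by about 30%, from 1.0 µm/s in marker-only controls to 0.7 µm/s, with a similar decrease in each of three independent experiments."

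Give the cell numbers, and calculate the 95% confidence interval from the three paired differences between experiment means. For the plot, show individual cells as faint points, with each experiment's two means overlaid and joined so that readers can see the consistency.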